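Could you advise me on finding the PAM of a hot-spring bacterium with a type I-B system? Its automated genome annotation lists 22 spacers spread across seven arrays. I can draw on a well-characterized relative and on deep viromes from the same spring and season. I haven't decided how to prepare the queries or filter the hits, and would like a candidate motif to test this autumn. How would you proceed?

People generally worry first about having no relevant phages to search, but your local viromes give you a good prospect there.

The weaker point is that your sequences were divided into constant and variable parts using only a few copies per locus. In so small a sample, one or two oddities can make a constant position seem variable. That is probably how degenerate end repeats cause repeat bases to be counted as spacer. Four such bases cost a real target about three mismatches. On the 5′ side they also bury the PAM within the apparent match, where no wider flank will reach it, leaving you with few hits and a misleading logo.

Since short arrays can leave the same scrap of repeat on all their spacers, begin by comparing those spacers. Group the arrays by repeat family and orient them using your relative. Tabulate base frequencies inward from each end of the distinct spacers, and restore any block of nearly unanimous columns to the repeat. Then search, excluding arrays, extend hits to full spacer length before counting mismatches, and plot ten bases on each side of the nonredundant hits. Take forward a motif that touches the 5′ end and has support from several independent spacers.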